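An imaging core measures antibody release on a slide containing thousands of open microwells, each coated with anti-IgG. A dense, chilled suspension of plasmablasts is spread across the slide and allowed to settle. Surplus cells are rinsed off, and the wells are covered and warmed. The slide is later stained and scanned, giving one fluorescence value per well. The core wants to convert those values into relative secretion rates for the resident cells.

A well collects IgG during two periods. While open, it gains an amount B from the liquid shared by all cells, which release some antibody even when cold. Once covered, it gains kqt, where q is its resident's secretion rate, k is capture efficiency and t is warm time. With capacity M, its signal is approximately:

S = min(M, B + kqt)

Three requirements follow from making S proportional to q.

First, B must be small, or a cell with q = 0 looks positive. Rinsing cannot release captured IgG, and subtraction is unreliable because B varies with nearby cells. Therefore, mix unconjugated anti-IgG into the cells at about 25 µg/mL before spreading them, so that stray molecules are intercepted in solution.

Second, k must stay high. The soluble antibody lowers it, so rinse that away while the slide is cold.

Third, kqt must remain below M. Start with 30 minutes at 37 °C, because saturated wells all read alike.

These values are borrowed from nanovials. Check them using a time course and by comparing empty wells on blocked and unblocked slides.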